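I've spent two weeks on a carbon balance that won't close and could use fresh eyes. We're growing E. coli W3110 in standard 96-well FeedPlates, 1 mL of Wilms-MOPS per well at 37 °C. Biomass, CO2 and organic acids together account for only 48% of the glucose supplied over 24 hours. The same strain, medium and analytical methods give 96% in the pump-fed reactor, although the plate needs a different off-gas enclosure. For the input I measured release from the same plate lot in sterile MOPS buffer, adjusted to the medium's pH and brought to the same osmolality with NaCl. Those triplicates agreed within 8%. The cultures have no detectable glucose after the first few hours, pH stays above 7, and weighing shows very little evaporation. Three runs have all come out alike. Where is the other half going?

My best bet is that it never reached the cells as glucose, because your calibration buffer lacked ammonium. In standard FeedPlates, ammonium above about 20 mM roughly halves measurable glucose delivery even at matched pH and osmolality, and Wilms-MOPS contains about 105 mM. Halving your input would turn 48% into about 96%. Your triplicates only establish precision.

First compare the ratio of CO2 to biomass with the reactor's. A similar ratio implicates the input, while a much lower one implicates the enclosure.

1. The input is probably overestimated. Measure release in complete sterile medium, filtered spent medium and your buffer side by side, with identical temperature, fill, seal and shaking. Sample separate wells at 2, 6, 12 and 24 h, since extrapolating an early burst inflates the total. Prepare glucose standards in each matrix. Redo the balance with the complete medium's value.
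2. The enclosure may under-recover CO2. It would have to miss nearly all of it to explain the whole gap, but it could contribute. Acidify a known amount of bicarbonate inside it at your usual gas flow. If recovery is below about 90%, check seals, tubing, flow and low-range analyser calibration.
3. Some carbon may escape sampling. Check for wall growth, and measure total organic carbon against a medium blank, bearing in mind the large MOPS background.

If both calibrations pass, extract and assay the glucose remaining in cut-up matrices from cultured and unused wells. With enough replicates, the difference gives you an upper limit on delivery. Some glucose may react with ammonia inside the silicone to form products that glucose assays miss, though that mechanism is unproven.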